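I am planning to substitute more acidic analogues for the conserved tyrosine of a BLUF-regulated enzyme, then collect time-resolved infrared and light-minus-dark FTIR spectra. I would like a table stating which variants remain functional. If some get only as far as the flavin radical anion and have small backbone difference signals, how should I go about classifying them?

Run an activity assay on each of those variants in darkness and under continuous blue light. Use saturating substrate, and treat wild type and a no-enzyme blank identically.

An apparent stall plus weak FTIR can belong to an enzyme with nearly normal catalytic efficiency. This is known for the cyclase OaPAC in vitro, for reasons still unresolved. In other BLUF enzymes it is a risk worth testing by default, since assays cost far less than ultrafast spectroscopy.

For a cyclase, try 1 μM enzyme with pyrophosphate release coupled to NADH oxidation, read at 340 nm. For anything active, run a substrate series and tabulate kcat, KM and the absolute dark rate. Also compare flavin spectra before and during illumination, beginning with about 500 μW at 455 nm for 20 s. Note even a small red shift, but check it against turnover, as its predictive value is poorly established.

List light-stimulated variants as photoactive and those equally active either way as constitutively active. List those indistinguishable from the blank, while wild type responds, as inactive to your detection limit under those conditions.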